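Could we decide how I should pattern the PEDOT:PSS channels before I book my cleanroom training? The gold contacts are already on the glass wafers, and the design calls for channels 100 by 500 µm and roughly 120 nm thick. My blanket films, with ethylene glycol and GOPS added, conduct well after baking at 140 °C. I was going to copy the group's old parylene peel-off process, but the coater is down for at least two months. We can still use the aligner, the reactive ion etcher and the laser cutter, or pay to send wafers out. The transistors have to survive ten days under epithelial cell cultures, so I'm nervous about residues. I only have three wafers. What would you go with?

I'd etch your blanket films in the RIE through a photoresist mask, so book training on that and the aligner. GOPS-crosslinked PEDOT:PSS generally tolerates this well, and your channels are comfortably large.

- Coat and bake at 140 °C as usual, then soak in deionised water and dry.
- Pattern about 1.3 µm of S1813 over the channels, overlapping the gold by 10 to 20 µm. Keep development short, since alkali can reduce conductivity.
- Etch in oxygen, starting near 100 W and 100 mTorr in 30 second steps, until neighbouring devices are isolated.
- Strip in acetone, rinse in isopropanol and soak overnight in water. Skip any final descum, which would etch the channels.

The main residue risk is plasma-hardened resist, so avoid a long overetch. Before committing a wafer, run coated slides through everything, including sterilisation and ten days under your cells, and compare conductance and cell coverage with unpatterned film. Then process one wafer, insulating the gold tracks with SU-8, and hold two back.

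If residue shows up, put a thin PMMA layer under the resist so the crust lifts away in acetone. Laser-cut tape stencils are marginal at 100 µm, and I'd only pay for outside parylene coating if the slides still fail.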